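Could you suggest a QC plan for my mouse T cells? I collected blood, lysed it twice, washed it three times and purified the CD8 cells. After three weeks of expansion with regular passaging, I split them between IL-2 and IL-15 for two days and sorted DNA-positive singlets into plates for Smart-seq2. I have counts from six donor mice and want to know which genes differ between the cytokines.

Most people would filter on depth, detected genes and mitochondrial fraction, then compare treatments, and that is right here. In sorts of fresh blood, red cells can accompany leukocytes through a DNA gate, leaving globin in enough wells to warrant a per-well covariate. Your cells, however, spent three weeks dividing and being passaged, during which residual red cells were diluted away and reticulocytes lost their RNA. You need no globin term. Apply the usual filters, sum counts by mouse and cytokine, and test the cytokine effect with mouse as a blocking factor.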